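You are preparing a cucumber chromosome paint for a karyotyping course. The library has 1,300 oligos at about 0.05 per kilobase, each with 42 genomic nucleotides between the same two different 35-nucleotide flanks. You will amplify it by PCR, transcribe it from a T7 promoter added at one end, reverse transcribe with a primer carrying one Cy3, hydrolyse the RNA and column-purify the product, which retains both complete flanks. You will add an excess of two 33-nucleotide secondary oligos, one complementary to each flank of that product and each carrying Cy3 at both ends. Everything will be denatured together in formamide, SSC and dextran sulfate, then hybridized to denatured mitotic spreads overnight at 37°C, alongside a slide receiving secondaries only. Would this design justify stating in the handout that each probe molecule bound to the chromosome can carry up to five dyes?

The count starts with the strand that reaches the chromosome. Reverse transcription gives a single DNA strand with 42 genomic nucleotides between two complete flanks, and the primer leaves one Cy3 on it. Each flank can then bind one secondary carrying two dyes. That makes one plus two plus two, provided both flanks are free to pair at the same time.

Does the primer use up one of those sites? It becomes the 5′ end of the product, so once the RNA is hydrolysed, that flank is single-stranded like the other. Strand orientation is also settled, since the secondaries are complementary to the product itself. The flanks differ, so the secondaries do not compete for a site, and each 33-nucleotide secondary fits within its 35-nucleotide flank without intruding on the genomic sequence.

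Denaturing everything together does no harm, because the duplexes form during the overnight incubation. Pairings of 33 bases with ordinary composition should hold at 37°C in a usual formamide hybridization mix. Any labeled primer that survives the column could soak up some of one secondary, but purification and the excess of secondaries make that a small concern. The slide receiving secondaries only will show whether they stick to chromosomes by themselves, although it cannot count dyes on a probe.

Some molecules will lack a secondary or carry a bleached dye, and the primer's Cy3 may sit close enough to a secondary's dye for partial quenching. I therefore would not promise fivefold brightness. The library is also sparse, with 1,300 oligos spread over about 26 megabases, which bears on how bright and continuous the paint looks. None of this lowers the number of dyes that one fully assembled probe can hold, and the words “up to” already allow for incomplete assembly.

I am confident in the statement because it follows directly from the structure of the molecules. I would keep the design and write in the handout that each bound probe can carry up to five dyes.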